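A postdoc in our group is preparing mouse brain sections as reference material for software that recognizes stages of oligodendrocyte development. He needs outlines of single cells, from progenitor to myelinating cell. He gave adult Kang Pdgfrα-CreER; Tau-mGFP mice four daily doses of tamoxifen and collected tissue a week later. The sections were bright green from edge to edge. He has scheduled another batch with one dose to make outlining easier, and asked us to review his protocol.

He should change the driver before using more animals. This pairing can give widespread, seemingly nonspecific GFP after a single dose as well as after four, and waiting until day 30 is unlikely to clear it. Kang's clean behavior with Rosa26-YFP does not guarantee the same with another reporter. Experience with the problem is limited and the extra labeled cells remain unidentified, so his outlines could teach the software the wrong cell types.

The line to request is Rivers Pdgfrα-CreERT2, which marks a subset of progenitors along with their descendants. He should confirm its provenance, breed a small batch with Tau-mGFP, and inspect GFP and PDGFRα staining 7 and 30 days after induction against vehicle-treated and Cre-negative tissue. Annotation should begin only once cells stand apart.

His labels should be progenitor for PDGFRα-positive cells, premyelinating for PDGFRα-negative cells without internodes, and myelinating for cells with internodes. If the software later detects a knockout phenotype, Kang remains useful for confirming it through EdU and CC1 counts, with Tau-mGFP left out.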